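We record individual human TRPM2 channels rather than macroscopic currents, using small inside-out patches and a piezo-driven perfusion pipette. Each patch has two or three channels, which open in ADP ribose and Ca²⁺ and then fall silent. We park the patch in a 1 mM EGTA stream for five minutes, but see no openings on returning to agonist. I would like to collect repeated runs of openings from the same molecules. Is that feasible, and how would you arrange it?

It may be feasible for some of them. Your parking stream still carries about 1 nM Ca²⁺, and the inactivated human channel seems to bind Ca²⁺ so strongly that it remains stuck. Faster perfusion cannot help, since the fresh solution contains that much too.

Fill that line with 10 mM CDTA, 140 mM Na-gluconate and 10 mM PIPES at pH 7.1, giving calculated free Ca²⁺ in the low picomolar range. Add no Mg²⁺, as it competes for chelation, and no ADP ribose, as it favors the trapped state. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP in every stream, with 1 mM EGTA in the recording pipette.

Once openings cease, park for anywhere from ten seconds to several minutes, then step into agonist for 1–2 s. Recovery is partial, so pool patches and expect some blanks. Analyze later runs separately, because revived channels shut down unusually quickly.

This rests on qualitative evidence, and CDTA may also remove structural metals. Confirm it first in a patch with many channels, allowing the same time in EGTA and afterwards in CDTA.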